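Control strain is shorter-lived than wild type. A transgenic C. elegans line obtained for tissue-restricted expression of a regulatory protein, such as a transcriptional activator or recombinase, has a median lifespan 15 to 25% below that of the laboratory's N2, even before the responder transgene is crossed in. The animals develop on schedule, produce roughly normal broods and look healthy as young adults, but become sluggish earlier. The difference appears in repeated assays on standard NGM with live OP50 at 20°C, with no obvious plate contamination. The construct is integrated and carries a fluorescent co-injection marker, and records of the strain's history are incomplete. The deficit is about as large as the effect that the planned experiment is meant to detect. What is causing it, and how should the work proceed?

The likeliest cause is background mutations, either introduced by irradiation during integration or accumulated since. Next come toxicity from the regulator or co-injection marker, particularly in a high-copy array, and disruption at the insertion site. Normal development and broods exclude none of these.

Outcross six times to freshly thawed laboratory N2, including a cross that replaces the X chromosome. From the final heterozygotes, recover two or three independent transgene homozygotes and noncarrier sibling lines. Assay them blind alongside N2 and the original strain, using about 100 animals each in three repeats.

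If the carriers recover, background was responsible, so freeze the cleaned lines and proceed. If only carriers remain short-lived, the cause is the transgene, its insertion site or a tightly linked mutation. Compare an independent integrant and a marker-only line: a healthy independent integrant suggests a site or copy number effect, while a short-lived marker-only line implicates the marker. The best fallback is a single-copy driver at a characterized site, which is worth starting during the outcrossing.

Hold the main experiment until this is settled, and outcross the responder to the same N2. Then run wild type, driver alone, responder alone and the combination together. If a deficit remains, longer life in the combination could simply be rescue of a sick driver.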